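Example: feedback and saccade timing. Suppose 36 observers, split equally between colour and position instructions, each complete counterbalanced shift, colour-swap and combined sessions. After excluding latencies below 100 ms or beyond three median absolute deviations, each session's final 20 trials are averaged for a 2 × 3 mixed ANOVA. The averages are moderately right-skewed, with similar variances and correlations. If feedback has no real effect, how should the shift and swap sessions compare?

The feature I want to weigh is the right skew, since ANOVA assumes normal residuals. Shift versus swap is a within-observer comparison, so what matters is the distribution of each person's difference between sessions. If feedback does nothing and the two sessions have similar distributions, those differences should be roughly symmetric around zero even when the averages themselves are skewed. A consistently slow observer is slow in both sessions, and that slowness subtracts out.

To distort the test materially, I would need something like a few extreme observers, or strong skew combined with unequal variances and group sizes. Here the skew is moderate, there are 18 people in each instruction group, and the similar variances and correlations mean that sphericity is approximately satisfied. I would expect the false-positive rate to stay within roughly a percentage point or two of the nominal 5%, including for the instruction comparison.

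I also wonder whether trimming could manufacture a difference. A cutoff of three median absolute deviations removes more of the slow tail and lowers the means a little. With no feedback effect, however, it should remove equivalent tails from both sessions. Practice or fatigue could likewise change latencies, but counterbalancing spreads those changes across the feedback types.

So I expect the shift and swap sessions to have about the same mean latency, differing only by sampling noise in either direction. As a rough illustration, if individual differences between sessions had a standard deviation of 20 ms, the standard error across 36 observers would be about 3.3 ms, and the observed gap would usually fall within 7 ms of zero. The feedback effect and its interaction with instruction should each be nonsignificant about 95% of the time, and the planned ANOVA is suitable as it stands.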